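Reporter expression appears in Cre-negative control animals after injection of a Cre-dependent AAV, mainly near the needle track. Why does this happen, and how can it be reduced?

The likeliest cause is a small fraction of vector genomes that recombined during plasmid growth or virus production and no longer need Cre. Unrecombined genomes can also express weakly, because the ITRs can drive transcription of the inverted reporter. Both show most near the track, where copy number is highest.

I would tackle it in this order:

1. Confirm that it is reporter. Needle damage causes autofluorescence, which is usually granular, visible in several channels and present after vehicle injection.

2. Lower the dose. Test threefold, tenfold and thirtyfold dilutions in both genotypes. Around 10^11 to 10^12 genomes/ml is often workable, delivered at 50 to 100 nl/min.

3. Change the preparation if scattered bright cells persist, as these suggest recombination. Ask the supplier for recombination data, or grow your plasmid in a stable strain at 30°C.

4. Change the construct if faint labelling persists, especially when visible only after immunostaining. Designs with the start codon outside the inverted cassette reduce this leak, while CIAO vectors also use modified lox sites to limit spontaneous recombination.

If one control looks fully positive, regenotype it, and always use fresh pipettes to avoid Cre virus carryover.

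Match expression time, staining and imaging between controls and experimental animals. Be strictest with vectors carrying Flp or TVA, since levels too low to see can still be functional.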